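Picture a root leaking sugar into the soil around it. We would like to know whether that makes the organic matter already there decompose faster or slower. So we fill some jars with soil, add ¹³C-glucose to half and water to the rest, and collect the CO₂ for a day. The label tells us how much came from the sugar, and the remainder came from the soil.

That remainder can point the wrong way. Microbes may respire sugar while stripping organic matter of nitrogen, so native CO₂ can shrink as gross nitrogen mineralisation grows severalfold.

Measure both. In parallel jars, add a trace of ¹⁵N-ammonium and watch fresh ammonium dilute it. With pool size M, ¹⁵N atom% excess E and time t, production equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Compare each flux with its control. When they agree, your conclusion is stronger. When carbon goes down and nitrogen goes up, say they have decoupled. You cannot say decomposition slowed.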